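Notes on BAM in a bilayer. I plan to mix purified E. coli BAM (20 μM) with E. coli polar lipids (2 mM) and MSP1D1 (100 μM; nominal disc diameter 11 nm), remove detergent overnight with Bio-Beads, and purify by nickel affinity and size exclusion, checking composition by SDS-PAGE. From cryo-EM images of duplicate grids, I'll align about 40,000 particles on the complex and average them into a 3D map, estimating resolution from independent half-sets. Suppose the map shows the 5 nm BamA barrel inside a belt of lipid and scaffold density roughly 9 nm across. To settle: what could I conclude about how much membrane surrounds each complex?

What does our map respond to? It shows density that recurs in the same place relative to BAM. Lipid hugging the barrel reinforces, while a rim that sits differently in each particle smears and can drop below the contour level.

Is there room for that to matter? Let's draw an 11 nm disc with a scaffold roughly 1 nm thick. A 5 nm barrel could sit up to 2 nm off centre, so only the central 7 nm or so is always covered, with density fading beyond it. That could readily look like a 9 nm belt. But so could truly small discs, since MSP1D1 often gives diameters just under 10 nm and our mix is lipid-poor. The difference matters: roughly 30 lipids per leaflet at 9 nm, against 65 at 11 nm.

If there were no tight belt at all, we could therefore see much the same map. Half-sets would agree because both blur alike, and SDS-PAGE would only confirm the proteins.

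We can conclude that BAM sits in a disc with about 2 nm of consistently placed lipid and scaffold around its barrel. That is an approximate lower bound, and it doesn't measure each complex's membrane. For that, we should inspect lower contours, classify on the disc, size individual particles and assay phospholipid per BAM in the purified peak.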